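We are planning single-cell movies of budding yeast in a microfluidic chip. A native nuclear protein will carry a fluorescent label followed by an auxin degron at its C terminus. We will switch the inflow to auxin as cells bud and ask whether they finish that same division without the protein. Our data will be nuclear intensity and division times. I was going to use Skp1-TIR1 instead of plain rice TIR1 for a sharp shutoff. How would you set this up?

Test both receptors in the chip before committing. With C-terminally tagged nuclear GFP, the fusion takes about two hours to clear the signal, and plain TIR1 takes about 20 minutes. If your protein behaves similarly, fusion cells could divide before losing it, and you might wrongly call it dispensable. Plain TIR1 has its own cost, removing about 30% of that reporter without auxin. The ranking isn't established for native proteins.

Load separate chambers with untagged cells and with tagged cells carrying no receptor, TIR1 or Skp1-TIR1. Film them before the switch. Compare division times between untagged and receptor-free cells to see the tag's effect, and check their protein levels by blot, since untagged cells won't glow. Any dimming in receptor strains relative to receptor-free cells is leak.

Now switch every chamber to auxin and take frequent early frames. The receptor-free cells will also reveal photobleaching.

If tagging alone disturbs division, try another tag or terminus. Otherwise use plain TIR1 unless its leak disturbs the untreated cells. Move to the fusion only if it preserves your protein and clears it before the division step you are testing.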